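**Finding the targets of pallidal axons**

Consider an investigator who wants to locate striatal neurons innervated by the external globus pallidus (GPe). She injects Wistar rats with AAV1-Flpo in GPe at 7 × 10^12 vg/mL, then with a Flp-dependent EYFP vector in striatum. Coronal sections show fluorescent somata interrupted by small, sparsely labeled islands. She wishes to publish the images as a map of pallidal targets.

The sparse islands may be striosomes, which would help reveal transport direction. AAV1 could arrive retrogradely through the enormous striatopallidal projection, so expression alone proves little. Yet GPe-projecting neurons occupy both compartments evenly, while pallidal boutons prefer matrix. Identify striosomes by mu-opioid receptor staining, count equal neighboring areas, and compare the matrix share of cells with those of traced GPe boutons and cells labeled by pallidal FluoroGold. Resemblance to the boutons supports transsynaptic labeling, which appears to predominate in this preparation. Because laboratories disagree, verify it in your own tissue.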